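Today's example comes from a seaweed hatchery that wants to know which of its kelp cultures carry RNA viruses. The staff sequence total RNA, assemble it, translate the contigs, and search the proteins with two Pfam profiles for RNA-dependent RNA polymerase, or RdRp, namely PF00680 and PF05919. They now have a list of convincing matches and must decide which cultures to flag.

Where do those matches come from? Somebody aligned proteins, software learned their patterns, and your search rewards anything similar. For these two profiles, the alignments have included reverse transcriptase relatives. Kelp and its bacteria can express such proteins, so even an excellent score may involve no RNA virus.

You therefore make the two explanations compete. Draw a tree of each source alignment, use known members to recognize the RdRp and reverse transcriptase branches, and build separate profiles. Score every hit twice. Pursue only those whose RdRp bit score is clearly higher, and leave close calls open.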